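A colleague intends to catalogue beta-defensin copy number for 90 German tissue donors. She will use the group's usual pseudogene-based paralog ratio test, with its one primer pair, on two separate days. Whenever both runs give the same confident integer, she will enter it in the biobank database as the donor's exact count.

Agreement across days shows only repeatability. A copy with a variant primer site can fail on both days, leaving the count one short. Roughly one European call in ten is low with one assay of this type.

She should replace the second run with multiplex ligation-dependent probe amplification, using 10 cluster probes, 25 single-copy reference probes and standards of 2, 4, 6 and 8 copies. This picks up the overlooked copy. Until then, entries should read like "3 detected, 4 not excluded". I recommend approval with that change.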